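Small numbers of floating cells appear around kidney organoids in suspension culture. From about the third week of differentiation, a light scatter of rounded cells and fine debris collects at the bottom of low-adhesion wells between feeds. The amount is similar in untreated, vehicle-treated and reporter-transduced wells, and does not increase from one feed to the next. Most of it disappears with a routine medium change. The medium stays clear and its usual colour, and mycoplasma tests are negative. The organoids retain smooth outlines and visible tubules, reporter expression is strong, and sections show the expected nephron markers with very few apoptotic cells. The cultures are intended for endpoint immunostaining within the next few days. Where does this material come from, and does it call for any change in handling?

This is normal shedding, and it needs no change in handling. Maturing organoids lose a few surface cells through turnover and gentle rubbing, and in suspension these simply settle in the well. Equal amounts across groups argue against vector or vehicle toxicity, while the stable level, clear medium and healthy sections are all reassuring.

Keep the usual feeds and stain as planned. At harvest:

- Let the organoids settle by gravity and rinse once or twice with PBS before fixing, so debris doesn't stick and add background.
- Transfer them with a wide-bore tip coated in BSA to avoid damage and losses.

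It would only deserve another look if shedding increased between feeds, the medium turned cloudy, or the organoids became ragged and lost their tubules.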